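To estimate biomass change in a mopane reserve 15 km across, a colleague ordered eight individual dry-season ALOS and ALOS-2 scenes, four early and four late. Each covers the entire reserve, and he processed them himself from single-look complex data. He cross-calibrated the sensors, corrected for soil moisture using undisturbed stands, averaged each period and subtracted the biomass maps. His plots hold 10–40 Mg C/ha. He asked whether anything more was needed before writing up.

His approach is sound. Moisture correction becomes doubtful with annual mosaics, where paths from different dates are joined and adjusted by the provider, leaving stripes that may bear little relation to wetness. That calls for screening year pairs for outlying path combinations and downweighting the years responsible. Here, each image is one acquisition covering the whole reserve, and nobody has balanced it against its neighbours. There are no joins, and the physical response to moisture is intact.

He can proceed as usual, documenting these steps.

1. Calibrate, terrain-correct and co-register the scenes, put both sensors on a common scale, and aggregate to one hectare in linear power.

2. Obtain soil moisture for each acquisition date. At undisturbed stands, regress backscatter in decibels on moisture, allowing each stand its own intercept. Check whether the slope varies with cover, since sparse stands expose more soil.

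3. Bring every scene to the same wetness using corrected backscatter = observed backscatter − slope × (moisture − reference moisture). Choose a reference within the observed range.

4. Return to linear power and average the four scenes in each period. Average their dates too.

5. Apply a biomass equation fitted between the plots and the corrected imagery. Subtract early biomass from late biomass, and divide by the years between the mean dates.

6. Propagate the scatter among scenes together with uncertainty in the moisture slope, the sensor cross-calibration and the biomass equation.

7. Confirm that stable stands left out of the regression show little change and that known clearings appear as losses.

Eight dates give limited information about the moisture slope, so he should show how the answer moves across its confidence interval. His plots lie below the saturation range of roughly 50–75 Mg C/ha, although averaging may hide disturbances lasting only a year or two. With those routine qualifications, he can write it up.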